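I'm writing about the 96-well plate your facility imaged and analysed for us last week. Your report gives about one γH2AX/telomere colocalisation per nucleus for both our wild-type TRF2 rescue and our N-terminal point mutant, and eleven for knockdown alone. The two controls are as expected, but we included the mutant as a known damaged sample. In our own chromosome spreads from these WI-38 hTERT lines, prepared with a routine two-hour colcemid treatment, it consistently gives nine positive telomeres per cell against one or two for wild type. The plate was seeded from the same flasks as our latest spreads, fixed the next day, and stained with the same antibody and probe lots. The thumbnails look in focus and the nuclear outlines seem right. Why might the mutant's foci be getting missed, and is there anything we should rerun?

Most likely the foci aren't being missed, and your mutant has a defect that shows mainly in mitosis. Your spreads measure colcemid-arrested mitotic cells, whereas nearly all the nuclei on an untreated plate are in interphase. Two-hour spreads usually reflect interphase damage because mitotic deprotection takes about four hours of arrest. However, some substitutions in TRF2's N-terminal basic domain, such as at Ser62, appear to shorten that lag while leaving interphase protection intact, and yours may do the same. The eleven colocalisations in the knockdown show that the staining and analysis can detect damage, and the shared flasks and reagents make a sample difference unlikely.

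The other possibility is that the mutant has fainter interphase foci that fall below the detection threshold. Thumbnails won't settle that, so the first step is to score about 50 nuclei per line blind in the full-resolution images, confirming the plate map as you go. If you see telomeric foci in the mutant that the analysis skipped, we should adjust the threshold and reanalyse all wells together, with no new staining needed.

Otherwise, I wouldn't repeat the plate unchanged. Set up all three lines with and without your usual two-hour colcemid treatment, and make spreads in parallel. Add phospho-histone H3 staining if you have a spare channel, so that mitotic and interphase cells can be scored separately. Mitotic cells wash off easily, so spin the plate and add concentrated fixative directly to the medium. Allow several wells per condition, as WI-38 mitoses will be scarce, and flag them on the submission because nuclear segmentation often rejects condensed chromosomes. If they are too crowded to score, use cytospins and score metaphases and interphase nuclei on the same slide. Your existing slides may already allow that. Compare mutant with wild type within each stage, since foci resolve differently in nuclei and spreads.

I'd expect the mutant to be high in mitosis and near wild type in interphase. To learn whether it needs the arrest, also compare an untreated shake-off with 30 minutes and two hours of colcemid. Damage in untreated mitoses would point to mitosis itself or late G2, which you can check by scoring G2 nuclei separately, while a rise with time would indicate an accelerated response to arrest. For future interphase plates, use the knockdown as your damaged control.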